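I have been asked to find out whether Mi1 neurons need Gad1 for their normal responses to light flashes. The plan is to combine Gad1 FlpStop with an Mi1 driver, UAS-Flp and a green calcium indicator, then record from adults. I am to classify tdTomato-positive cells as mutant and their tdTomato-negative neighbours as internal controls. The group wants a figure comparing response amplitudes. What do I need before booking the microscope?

My first problem is the classification. This Gad1 allele labels no adult Mi1 neurons despite GAL4 and Flp, though it labels many neurons pan-neuronally. I could end up calling every cell a control without knowing its genotype. Mi1 is cholinergic, and one untested idea is that it shuts down the reporter along with Gad1. Flp might instead fail to invert this cassette there. Those possibilities imply different genotypes with the same colour.

I will pilot our driver with the allele, UAS-Flp and an independent UAS-GFP, counting red among green in several brains. If it is dark, I will cross the allele to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion. I will also run our driver with the Rdl allele, which labels most Mi1 cells. Labelling in both would clear the stock and the driver, but would not tell me whether the dark cells had inverted.

For the figure, I will use separate no-Flp flies as controls, and test sorted Mi1 cells for inversion by PCR before interpreting any response amplitudes.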